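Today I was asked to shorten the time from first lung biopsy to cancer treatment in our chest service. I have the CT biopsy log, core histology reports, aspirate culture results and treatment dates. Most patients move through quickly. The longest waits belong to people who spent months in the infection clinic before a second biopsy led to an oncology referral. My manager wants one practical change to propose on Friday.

Those waits probably start with cores that missed tumor, and our aspirates only get cultured. I will propose drawing the aspirate through the introducer after coring, before withdrawal, keeping microbiology's share sterile, and routinely putting the remainder in formalin for a cell block. That takes no extra needle. Blocks detect fewer cancers overall, but different ones, so referring on either result might halve our misses. The evidence is slim, so I will audit block-only cancers as a fraction of all confirmed cancers. Suspicious negatives will still need prompt follow-up.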